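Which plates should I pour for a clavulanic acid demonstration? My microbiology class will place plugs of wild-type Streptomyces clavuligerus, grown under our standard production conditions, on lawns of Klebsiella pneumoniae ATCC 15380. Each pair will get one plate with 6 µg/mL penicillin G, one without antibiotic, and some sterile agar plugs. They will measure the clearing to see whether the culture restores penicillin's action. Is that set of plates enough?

Yes, that set is enough. The penicillin dose becomes a concern when you are trying to decide whether other isolates lack inhibitor activity. Soy agar plugs of Streptomyces pratensis, for instance, give zones mainly at 60 µg/mL and can look inactive at 6. Your students will be testing only wild-type S. clavuligerus, and 6 µg/mL is adequate for detecting its clavulanic acid. A stronger plate would add work without changing their answer.

Have each pair cut two plugs from the same culture and put one on each plate, with a sterile plug some distance away. After incubation, they should check that both lawns have grown evenly and that the sterile plugs have left no zones. They can then measure the clearing around the culture plugs. A clear zone with penicillin and none without it shows the restored antibiotic action that you want to demonstrate. Any clearing on the antibiotic-free plate indicates antibacterial activity from the plug itself.

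Go ahead and pour the two plates per pair as you planned.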